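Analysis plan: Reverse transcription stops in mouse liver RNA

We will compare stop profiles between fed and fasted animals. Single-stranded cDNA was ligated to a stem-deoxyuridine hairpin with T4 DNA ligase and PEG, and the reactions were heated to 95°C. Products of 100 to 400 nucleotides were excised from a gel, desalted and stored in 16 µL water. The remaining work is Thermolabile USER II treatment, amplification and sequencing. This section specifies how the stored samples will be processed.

Hairpin opening is poor when USER II is added to a heat-inactivated ligase and PEG reaction, and such samples need purification beforehand. Ours left that mixture during size selection and are now in water. Another column ahead of digestion would only lose cDNA.

We will therefore add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) straight to each stored tube and incubate at 37°C for 15 minutes. After the routine removal of cleaved adapter fragments, we will amplify, sequence and compare the stop profiles as planned.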